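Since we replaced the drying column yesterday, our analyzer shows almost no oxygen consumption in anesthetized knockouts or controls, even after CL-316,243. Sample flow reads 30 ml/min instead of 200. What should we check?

The new drying column is almost certainly leaking or restricting the flow. At 30 ml/min, chamber air may barely be reaching the sensor, which would flatten the response in both genotypes. If that pump also ventilates the chamber, take the mice out now and keep them warm, because they may be short of fresh air.

The quickest test is to bypass the column briefly with clean tubing while sampling room air. If flow returns to 200 ml/min, the fault is in the column or its connections. Check these in order:

- Look for a bad seal. A missing or pinched O-ring, a cross-threaded cap or a granule on the sealing face can vent your sample or draw in room air. Clean and reseat both ends. With the column removed, plug one end and apply gentle syringe pressure, which it should hold.

- Check for a blockage. With both ends open, air should pass easily. If it doesn't, look for shipping plugs, tight filter wool or powdery desiccant, and repack loosely with coarse granules, such as 8 mesh Drierite.

- Trace the tubing against the flow diagram. Lines are easily swapped or kinked, and a partly seated quick connector can keep its valve closed.

If flow stays low with the column bypassed, replace the inline filter, which may have caught desiccant dust, and check the needle valve and pump setting. Then test the pump alone with a separate flowmeter to distinguish a weak pump from a faulty flow reading. Don't turn it up to compensate, since a leak would still spoil the measurement.

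Once flow is restored, flush until the baseline is stable and recalibrate, with dry outside air reading 20.95% oxygen. Before anesthetizing more animals, try one awake control, which should consume roughly 1 to 2 ml of oxygen per minute at room temperature. Exclude all runs since the column change, and give any recovered mice about a week before repeating CL-316,243.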